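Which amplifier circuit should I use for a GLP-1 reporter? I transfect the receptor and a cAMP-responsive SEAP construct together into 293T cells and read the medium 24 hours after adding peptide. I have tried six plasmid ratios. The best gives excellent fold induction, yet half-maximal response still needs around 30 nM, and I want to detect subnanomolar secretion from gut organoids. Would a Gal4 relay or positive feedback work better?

You may need neither. Transient co-transfection can make a sensor look over a hundred times less sensitive than its stable version, probably because cells receive wildly different plasmid loads. Your six ratios moved the average without removing that spread. Put the receptor in a selectable transposon, deliver it with transposase, and select for roughly ten days. Skip cloning for now: transfect SEAP into the survivors and fit a full dose response, with your current setup alongside. That comparison matters because the gain is not established for every receptor. Build an amplifier only if stable cells remain too insensitive.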